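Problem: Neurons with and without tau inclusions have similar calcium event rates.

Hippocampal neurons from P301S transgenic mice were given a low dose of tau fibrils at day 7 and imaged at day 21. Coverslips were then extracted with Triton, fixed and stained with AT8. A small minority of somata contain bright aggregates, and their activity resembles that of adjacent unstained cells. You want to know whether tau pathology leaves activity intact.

Possible cause: Both groups may be affected. Extraction can strip away diffuse and punctate seed-induced AT8 signal. When a fraction f of controls is equally impaired, the observed difference is (1 − f) times the real one, so impairment in half the controls halves it.

Remedy: Repeat the experiment with unseeded P301S neurons as a benchmark for the neighbours.

1. Fix pilot cultures, seeded and unseeded, in 4% paraformaldehyde without detergent. Then permeabilise and label for AT8 and a neuronal marker. If negative neurons are rare, cut the dose or incubation time. If they remain rare, use the unseeded reference, which cannot establish cell autonomy.
2. Record seeded and unseeded cultures of both P301S and wild-type neurons.
3. If pilot AT8 distinguishes seeded from unseeded cultures, stain recorded coverslips likewise and confirm insoluble aggregates on extracted sisters. If it does not, classify inclusions blind with MC1, pFTAA or extraction, and omit steps 5 and 6.
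4. Capture faint somatic and neuritic signal, adding a shorter exposure for inclusions. Use identical settings throughout.
5. Derive cutoffs for somatic intensity, neuritic intensity and puncta density from unseeded P301S neurons processed alongside. Their 95th to 99th percentiles are unvalidated starting points.
6. Blind to activity, label cells as inclusion-bearing (dense somatic aggregates), early-pathology (above-baseline diffuse or punctate signal without inclusions) or apparently unaffected (baseline in the soma and all traceable processes, including any recorded neurite).
7. Compare classes within each coverslip. After a successful pilot, also analyse event rate against continuous AT8 burden.

Verification: Repeat the analysis with different cutoffs, and test whether negative neighbours match unseeded P301S neurons in activity. A shortfall may reflect missed pathology or network effects.

Limits: This explanation has thin, correlational support, and laboratories report mixed results, so confirm it locally. AT8 alone neither identifies oligomers nor rules out all abnormal tau.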